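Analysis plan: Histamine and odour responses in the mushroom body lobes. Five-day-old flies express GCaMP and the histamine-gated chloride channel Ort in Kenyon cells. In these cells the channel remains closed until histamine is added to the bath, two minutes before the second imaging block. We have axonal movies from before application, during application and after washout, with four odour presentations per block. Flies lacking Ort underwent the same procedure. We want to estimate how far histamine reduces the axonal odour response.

We will use the axonal movies as the primary readout. Such signals can misrepresent a manipulation when a channel has been active for days, since calcium entry may recover while spiking does not. That situation calls for spike counts against injected current. Here the conductance begins only two minutes before measurement, so there has been no prolonged disturbance to compensate for, and a standard within-fly comparison is appropriate.

1. We will correct each movie for motion. Preparations that drift out of the focal plane will be excluded by someone blind to genotype.
2. We will outline each lobe on the resting fluorescence image, keep that outline for all three blocks, and subtract background measured in a nearby unlabelled area.
3. For each presentation, F0 will be the mean fluorescence in the five seconds before odour onset. We will calculate ΔF/F as (F − F0)/F0 and inspect F0 across blocks for bleaching or baseline shifts.
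4. We will average ΔF/F over the odour period and then over the four presentations, giving one value per lobe, block and fly.
5. We will subtract each fly's initial response from its response in histamine. These differences will be compared between genotypes using Welch's t-test, with Holm correction across lobes. The flies lacking Ort account for rundown and for any effects of histamine itself.
6. We will compare washout responses with initial responses. Recovery will support reversible inhibition, while a lasting decline in both genotypes will suggest deterioration of the preparation.
7. We will plot every fly and report the difference between genotypes with its 95% confidence interval.

A larger fall in the Ort flies will be reported as acute suppression of odour-evoked axonal calcium. The existing movies are sufficient for that conclusion.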